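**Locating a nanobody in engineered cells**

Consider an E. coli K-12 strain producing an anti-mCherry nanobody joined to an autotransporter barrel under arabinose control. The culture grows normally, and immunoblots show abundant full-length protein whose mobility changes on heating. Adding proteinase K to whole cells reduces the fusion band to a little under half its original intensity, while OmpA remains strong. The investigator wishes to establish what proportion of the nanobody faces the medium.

On these data, exposure is undetermined. Abundance and heat modifiability show production and barrel folding without locating the cargo. More importantly, difficult fusions can destabilize the envelope and let protease enter. OmpA, perhaps because it is anchored, may remain about 90% intact while a soluble periplasmic protein falls by nearly half. A wholly internal fusion could fall just as far. The proper baseline is therefore a soluble periplasmic marker in the same cells.

1. Divide each replicate induced culture in two. Give one portion 100 µg/ml proteinase K and the other buffer, incubate for 30 minutes at 37 °C, and add PMSF to both.
2. Quantify the fusion, OmpA and SurA in both portions. Do this for every construct, since an empty-vector culture cannot reproduce the damage a fusion causes.
3. Divide treated by mock signal to obtain F for the fusion and S for SurA.
4. Make the decisive comparison. When F and S are indistinguishable within replicate variation, report that exposure was not demonstrated, however well OmpA survived.
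5. When F lies clearly below S, exposure is supported, and 1 − F/S approximates its extent. This correction is unvalidated and assumes that internal fusion and SurA are lost equally. With low S, conclude qualitatively and try weaker induction or a 60-minute digestion on ice.
6. Confirm by immunofluorescence on unpermeabilized cells, including known displayed and periplasmic controls. Absent staining alone may mean a hidden epitope.
7. Look for elongated cells by phase contrast, because normal growth curves can mask stress.

This guidance rests on limited, semi-quantitative evidence and supplies no universal correction factor, so measure S each time. If a protease-sensitive marker is fully retained, leakage matters little. Remember also that protease-resistant cargo can make exposure appear too low, and that released cargo must be sought in the medium.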